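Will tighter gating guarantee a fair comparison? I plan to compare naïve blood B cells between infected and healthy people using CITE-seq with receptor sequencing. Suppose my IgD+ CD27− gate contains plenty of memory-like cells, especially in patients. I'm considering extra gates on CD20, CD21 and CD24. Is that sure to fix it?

No. Left alone, unequal memory contamination can pass for a cell-intrinsic disease effect. Extra computational gates can remove about a third of the contaminants without weakening their association with disease, and they cost cells.

Purity differs between labs, so verify yours from heavy-chain mutations and isotypes. If contamination is clear, review CD27 staining, then pilot non-linear gates keeping CD20-low/mid, CD24-low/mid, CD21-mid events. Recheck yield and receptor-based purity, since the gating markers can't validate themselves. If the groups remain unequal, measure contamination per donor and run sensitivity analyses before claiming anything intrinsic.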